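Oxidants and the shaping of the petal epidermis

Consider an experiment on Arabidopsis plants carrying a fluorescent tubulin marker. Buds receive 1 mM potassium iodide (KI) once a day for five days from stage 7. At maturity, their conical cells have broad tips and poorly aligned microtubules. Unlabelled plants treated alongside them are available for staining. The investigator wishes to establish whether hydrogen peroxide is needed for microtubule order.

Confirming that H2O2 has fallen leaves this question open, because prolonged KI treatment also increases the superoxide signal of mature petals. H2O2 seems to hold superoxide in check, by a mechanism unknown in this organ. Both species must therefore be followed.

Collect unlabelled stage 14 petals from mock, KI and 5 mM n-propyl gallate groups. The last treatment scavenges superoxide and should lower its signal. Stain half of each group with 40 µM dihydroethidium (DHE) for superoxide and half with 10 µM CM-H2DCFDA for H2O2, allowing 30 minutes and washing the latter three times. Fix the DHE gain using KI petals, which may saturate at mock settings, and the CM-H2DCFDA gain using mock petals. Image the central adaxial blade, subtract background and divide treated by mock intensity.

KI should give a quotient above one with DHE and below one with CM-H2DCFDA. The microtubule disorder may then arise from either change or both. Neither dye is wholly specific, the increase rests on images alone, and laboratories differ in their findings, so verify its direction and size in your own material.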